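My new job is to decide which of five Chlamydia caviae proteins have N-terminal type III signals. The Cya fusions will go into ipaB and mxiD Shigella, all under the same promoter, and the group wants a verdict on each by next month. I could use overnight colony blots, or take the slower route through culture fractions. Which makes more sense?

A verdict on each means that I need a method able to say no. A shortcut that can only say yes leaves every other sample undecided, while tempting me to call it negative. That's my position with colonies: for no known reason, an expressed, secretable fusion can lack a halo. I could wrongly write off several of the five.

Since every blank would need a liquid test anyway, I'll start there. I'll harvest both strains in exponential phase, concentrate supernatants about 25-fold relative to pellets, and probe for Cya, then for cAMP receptor protein (pellet only) and IpaD (present in the ipaB supernatant).

Known secreted and non-secreted fusions will run beside them. After correcting for concentration, I want a clear portion of each positive outside ipaB and not mxiD. A whisper of a band beside an enormous pellet signal won't count.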